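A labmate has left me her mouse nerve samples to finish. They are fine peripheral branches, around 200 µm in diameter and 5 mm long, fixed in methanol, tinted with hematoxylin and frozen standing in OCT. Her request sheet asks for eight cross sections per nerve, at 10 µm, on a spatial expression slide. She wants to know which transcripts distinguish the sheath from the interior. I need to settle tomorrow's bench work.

With threadlike tissue, a degree or two of tilt can shift one end by most of the specimen's width. That ruins a lengthwise series, because the blade meets only part of the thread on each pass, and squaring the block face does nothing about the angle inside. If she wanted these nerves from end to end, I would plane a layer of OCT on the chuck and re-embed each nerve on it, keeping the chuck's orientation unchanged.

But her sheet says cross sections. I'll be advancing along the 5 mm dimension, and eight sections use only 80 µm of it. Even a nerve leaning by 5° gives a complete profile, stretched by a factor of 1/cos 5°, which is less than half a percent. The sheath and interior will both be there every time. Digging the nerves out would take time and risk damage without improving anything she needs.

So I'll use her blocks as they are. I'll mount each one, align the face, trim past the cut end until the profile is clean, and collect eight sections without overlapping their OCT.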